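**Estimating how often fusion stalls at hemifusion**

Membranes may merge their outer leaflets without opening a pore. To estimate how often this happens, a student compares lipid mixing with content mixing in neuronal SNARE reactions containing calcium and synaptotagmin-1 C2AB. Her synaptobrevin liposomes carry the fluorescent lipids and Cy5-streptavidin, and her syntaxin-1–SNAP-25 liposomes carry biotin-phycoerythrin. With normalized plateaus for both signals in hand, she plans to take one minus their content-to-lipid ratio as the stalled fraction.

Lipid and content amplitudes both depend on how fusion is reported, and under C2AB stimulation they can change greatly when the two populations trade probes. Their ratio need not cancel this effect. Dye extraction might inflate the lipid signal, while repeated fusion of a few liposomes might alter content brightness. These explanations are unproven, but either could distort a stalled fraction despite excellent replicates and leakage controls. Each amplitude must therefore survive a probe exchange first.

1. Build two pairs. In the first, the synaptobrevin liposomes receive Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE, and their partners receive biotin-phycoerythrin. In the second, reverse those assignments.
2. Keep conditions balanced, with 1:600 protein:lipid, 4 µM content probes at loading and 0.25 mM lipid from each population.
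3. Exclude batch differences by comparing size, lipid concentration, protein incorporation and probe spectra, both intact and in detergent.
4. Assay the pairs together over independent preparations, with 5 µM unlabeled streptavidin outside. Leave it out when calibrating content FRET with detergent.
5. Ideally, add a reference containing Munc18-1, Munc13-1, NSF and αSNAP, for which the pairs should nearly agree.
6. Determine E = 1 − F/F₀ across dye densities in both membranes, where F and F₀ are donor intensities before and after detergent, corrected for dilution. One complete round between equal-sized liposomes at starting density x yields [E(x) − E(x/2)]/E(x) after baseline subtraction and normalization. This is only about 15–20%, so raw lipid and content percentages are on different scales.
7. Titrate each content probe into the other. Added Cy5-streptavidin levels off near 1:1, whereas phycoerythrin can add signal even at fourfold excess.

Present the pairs separately. If either readout differs beyond preparation variability, these data cannot supply a stalled fraction, and averaging will not rescue it. If both agree, compare the calibrated signals, remembering that lipid mixing without content mixing does not by itself prove hemifusion.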